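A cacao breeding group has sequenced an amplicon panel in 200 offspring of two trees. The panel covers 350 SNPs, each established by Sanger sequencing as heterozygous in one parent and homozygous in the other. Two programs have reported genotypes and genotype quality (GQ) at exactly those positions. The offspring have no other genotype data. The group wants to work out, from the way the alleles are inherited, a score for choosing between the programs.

The usual approach is to count Mendelian errors at shared segregating markers, and its flaw is that it ignores whatever else a program reports. During SNP discovery, false heterozygotes can turn many monomorphic positions into apparent variants without affecting that score. Here, however, every reported position has a verified heterozygous parent. The output contains no monomorphic sites, so the usual comparison is appropriate.

The score follows from the gametes. The Aa parent transmits A or a with equal probability, while the AA parent always transmits A. Offspring are therefore AA or Aa, each with probability one half. Expected heterozygosity is 0.5, and since each heterozygote carries one a among its two copies, the expected minor allele frequency is 0.25.

Sequencing then samples those two copies imperfectly. If the reads from an Aa tree happen to show only a, a program may call aa. The cross cannot produce that genotype, so each such call counts as an error. This leads to the following steps.

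1. Remove unrelated and poorly sequenced offspring from both files.

2. Apply a GQ cutoff and keep markers called in about 80% of offspring or more.

3. Let C be the number of retained offspring calls and E the number that are aa, where a is the allele found only in the heterozygous parent. The detectable error rate is E/C.

4. Repeat over a range of cutoffs and plot E against C for each program, because their GQ scales need not agree.

5. Choose the program with lower E at the number of calls the project needs, and use the cutoff that gives that number.

E/C understates total error, because confusing AA with Aa produces a permitted genotype. As ordinary checks, confirm that heterozygosity centres on 0.5, that minor allele frequency centres on 0.25, and that linkage groups agree with the chromosomes. The group can then proceed with the better-scoring program.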